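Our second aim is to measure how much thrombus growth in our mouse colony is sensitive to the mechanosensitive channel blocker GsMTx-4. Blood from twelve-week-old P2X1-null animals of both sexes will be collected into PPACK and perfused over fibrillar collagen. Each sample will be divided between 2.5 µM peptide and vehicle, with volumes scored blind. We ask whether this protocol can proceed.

This resembles a design I often query, in which one compound's effect is taken to describe one pathway. That fails when the compound also inhibits a second pathway that is present and contributes to the outcome. In ordinary human blood, both conditions hold. GsMTx-4 at 2.5 µM reduces P2X1 calcium responses by about 40%, and P2X1 aids thrombus growth, so the mechanosensitive share can be exaggerated. The usual correction is to put 1 µM NF449, a P2X1 antagonist, in both arms.

These animals, however, have no P2X1. None of the lost volume can come from inhibiting it, and the genotype already does what NF449 would do. I recommend proceeding unchanged. Calculate 100 × (1 − peptide/vehicle) for each mouse, and report it as the GsMTx-4-sensitive percentage in this strain.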